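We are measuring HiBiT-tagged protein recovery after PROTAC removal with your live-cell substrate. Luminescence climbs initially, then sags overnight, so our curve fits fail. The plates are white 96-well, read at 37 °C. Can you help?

The likeliest cause is declining substrate availability overnight, especially if your DMSO wells also sag. Divide each treated reading by the mean of identically washed DMSO wells at the same time point. If that gives a stable plateau, your existing data may fit well.

Check which substrate you have. The standard Nano-Glo Live Cell reagent is intended for about two hours, Vivazine suits intermediate runs, and Endurazine is dimmer but best for overnight work. Add it fresh at 1x after washout, allowing about two hours for equilibration. Including it during PROTAC treatment reduces the early substrate-driven rise, which can mimic recovery.

Next, consider evaporation and pH drift, suggested by worse edge wells or unhealthy cells. Use inner wells, fill the surrounding ones with PBS, and keep the plate lidded. Supply 5% CO2 or use CO2-independent medium with serum, and seed so cells remain subconfluent.

If only treated wells sag, suspect toxicity or residual PROTAC. Lower the dose, wash three times, and include a continuous-treatment control.

For a quick diagnosis, add fresh standard live-cell reagent to a few wells at the end. A rebound to the level of a fresh control points to substrate loss. Check viability in neighbouring wells.

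If drift persists, use staggered washouts with a single HiBiT lytic endpoint, normalised to cell number.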